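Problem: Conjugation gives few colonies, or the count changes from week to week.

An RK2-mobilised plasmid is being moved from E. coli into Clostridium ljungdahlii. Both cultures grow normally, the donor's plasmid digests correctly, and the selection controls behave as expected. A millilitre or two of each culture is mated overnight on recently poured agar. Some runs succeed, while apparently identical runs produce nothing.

Likely cause: The mating is too wet and contains too few cells. Dry agar probably absorbs liquid and holds the partners together, which briefly airing a fresh plate is unlikely to achieve. Only a couple of recipients per million acquire the plasmid, so small matings easily fail.

Remedy: Leave rich, antibiotic-free 1.5% agar plates unsealed and upside down at 37 °C for one to two days, then make them anaerobic. Pellet about 40 mL each of recipient (OD600 0.2–0.3) and donor (0.2–0.5), adding 10 mL of helper if the donor lacks transfer genes. Wash the E. coli in anaerobic medium and spread all the cells in about 100 µL. Incubate anaerobically at 37 °C for 12–20 hours without a bag, letting the mixture dry completely. Collect the cells in 2–3 mL of medium and embed them in selective 1.5% low-melting agarose at about 37 °C.

Check: The size of the benefit is not well established, so compare transconjugants per recipient on fresh and dried plates. If both remain low, review the replicon.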